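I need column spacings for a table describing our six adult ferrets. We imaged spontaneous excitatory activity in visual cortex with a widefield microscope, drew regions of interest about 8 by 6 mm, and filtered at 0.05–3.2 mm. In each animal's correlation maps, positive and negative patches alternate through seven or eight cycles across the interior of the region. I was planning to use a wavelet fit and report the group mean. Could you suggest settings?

Wavelet estimates become misleading when a map is broadly correlated and offers little to fit except the edge of the analyzed region. Such data need comparison with a uniform map in the same outline. Your maps contain seven or eight cycles in the interior, under a filter too broad to have created them, so the columns themselves will drive the fit. Go ahead as planned.

Use Morlet wavelets with k = 7 and 24 orientations. Measure a few distances between neighboring positive peaks and choose a search range that comfortably brackets them, stepping by 0.005 mm. Ferret columns usually repeat at a little under a millimeter. For each map in a regular grid of seeds, take the wavelength with the strongest response at each location. Widen the range if values collect at either limit.

Average over locations and seeds to obtain one spacing per ferret. List those six values with their mean and standard deviation, and give the filter and wavelet settings in the legend. Label the quantity as the spacing of spontaneous excitatory activity in adults, since that is what you recorded.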